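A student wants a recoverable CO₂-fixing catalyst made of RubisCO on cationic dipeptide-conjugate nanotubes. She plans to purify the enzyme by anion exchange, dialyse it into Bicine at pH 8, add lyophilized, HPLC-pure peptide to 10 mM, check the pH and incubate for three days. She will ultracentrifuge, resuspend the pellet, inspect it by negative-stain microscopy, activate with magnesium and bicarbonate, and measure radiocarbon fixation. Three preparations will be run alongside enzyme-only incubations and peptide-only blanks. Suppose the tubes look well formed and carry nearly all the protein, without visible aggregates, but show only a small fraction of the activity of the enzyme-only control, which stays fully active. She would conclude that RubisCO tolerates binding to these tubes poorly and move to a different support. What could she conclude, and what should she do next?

The fully active control shows that the enzyme survives three days in Bicine, so the question is what else the tube sample experienced. Acid carried in with the peptide could damage RubisCO, but she checks the pH. Poor recovery cannot explain the loss when nearly all the protein is on the tubes, and microscopy argues against gross aggregation. Both samples receive magnesium and bicarbonate, while peptide-only blanks cover trapped radiocarbon. Restricted diffusion is possible, although it seems unlikely to cause so large a loss for a slow enzyme on dispersed tubes.

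The more serious difference comes from the order of addition. She adds dry peptide directly to the enzyme, so RubisCO meets up to 10 mM unassembled conjugate while the tubes are forming. A cationic molecule hydrophobic enough to self-assemble can behave like a surfactant, binding to the protein and disturbing its folding or subunit contacts. Those hydrophobic surfaces are largely buried in a finished tube. Enzyme damaged early could still decorate well-formed tubes and look normal in negative stain. HPLC-purified peptide also commonly brings trifluoroacetate, here at a rough estimate of 10 to 30 mM, which checking the pH does not remove. The control encounters neither free conjugate nor its counterion.

She could therefore conclude that this co-assembly procedure yields poorly active enzyme. She could not yet blame binding itself, and changing supports risks discarding a usable material. I am confident that the comparison leaves this open, though only moderately sure that free peptide is responsible.

I would keep the support for one more experiment and change how it is loaded. She should assemble the tubes without enzyme, pellet and resuspend them in fresh Bicine to remove free peptide and counterion, and only then add RubisCO, comparing activity per amount of bound protein as before. Restored activity would implicate the assembly conditions and give her the catalyst. If activity remains low on preformed tubes, moving to another support would be reasonable.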